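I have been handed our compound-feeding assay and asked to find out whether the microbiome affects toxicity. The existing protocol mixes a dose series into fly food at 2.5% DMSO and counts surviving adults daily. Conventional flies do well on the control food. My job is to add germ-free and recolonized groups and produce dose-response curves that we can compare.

My instinct is to keep 2.5% for comparability, but that tolerance was established in flies with microbes. Germ-free adults can die from that much DMSO within days, and I might misread their deaths as evidence of microbial detoxification. Would a solvent-free control save me? It would only explain why my curves were unusable.

So I will design around 0.25% and rerun the conventional flies there too. That means 250 µL of 400× stock per 100 mL of food. I need the strongest stock fully dissolved before filtering, or I will lower the top dose.

First I will pilot vehicle against solvent-free food in germ-free flies, on our diet, for the full duration, scoring the sexes separately. The evidence behind 0.25% comes from one strain, so I cannot assume it is harmless.

In the main run, every microbial condition gets both controls, since restoring bacteria need not restore tolerance. If any pair diverges, I will reduce the solvent and repeat. Otherwise, I will measure toxicity against each condition's vehicle and compare those effects.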